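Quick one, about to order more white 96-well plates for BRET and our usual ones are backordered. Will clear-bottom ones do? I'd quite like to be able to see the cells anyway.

Yes, as long as they have white walls. Order white, clear-bottom, tissue-culture-treated plates and a pack of opaque white backing seals. You can check the cells under the microscope, then stick a seal on the underside just before reading from the top. Leave it off if your reader measures from below.

Without backing you'll lose some light and may get more crosstalk between wells. BRET is a ratio, so it usually changes little, but dim samples get noisier. Avoid fully clear plates, which leak light between wells, and black-walled ones, which cost you much of the signal.

Match any coating you normally use, such as poly-D-lysine for HEK293 cells that have to survive washes. Select the right plate definition on the reader too, as the height and well depth may differ. On the first run, include your usual vehicle and maximal agonist controls, and keep to one plate type within an experiment.

If the seals are unavailable or the price is steep, another brand's solid white plates will do just as well. Seed a few wells of an ordinary clear plate alongside to keep an eye on the cells.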